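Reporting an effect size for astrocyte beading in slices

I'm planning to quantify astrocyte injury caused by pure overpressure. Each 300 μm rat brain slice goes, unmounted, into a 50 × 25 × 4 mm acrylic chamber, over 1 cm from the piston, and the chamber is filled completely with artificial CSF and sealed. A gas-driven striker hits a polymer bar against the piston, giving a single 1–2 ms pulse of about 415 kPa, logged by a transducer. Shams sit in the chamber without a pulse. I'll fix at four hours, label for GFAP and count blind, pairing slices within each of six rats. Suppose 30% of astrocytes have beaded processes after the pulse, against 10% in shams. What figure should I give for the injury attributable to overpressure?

A sealed, completely filled chamber transmits pressure with very little fluid movement. Sound crosses 50 mm of saline in about 35 microseconds, so a 1–2 ms pulse loads the chamber almost uniformly, and 415 kPa compresses water by only about 0.02%.

Could the loose slice be injured by shear or impact instead? That would need appreciable flow or a steep pressure gradient. With no air space, and a nearly neutrally buoyant slice well clear of the piston, there is little to drive either. Damage from slicing, handling and confinement is shared by the shams.

Report an increase of **20 percentage points in astrocytes with beaded processes** (30% versus 10%) attributable to the overpressure pulse, measured at four hours. That is three times the sham frequency. Calculate the pulse-minus-sham difference for each rat and give the mean with its 95% confidence interval, using n = 6, alongside the recorded peak pressure and pulse duration.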